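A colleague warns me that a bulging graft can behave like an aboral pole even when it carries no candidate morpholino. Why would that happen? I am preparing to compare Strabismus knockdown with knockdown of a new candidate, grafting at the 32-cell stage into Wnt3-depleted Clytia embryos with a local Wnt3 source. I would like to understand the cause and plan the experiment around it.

The effect is real, but its cause is not settled. Strain or altered adhesion is the likely explanation, as these grafts form rosettes ringed by elongated cells. Biochemical signalling at the healing border could also be responsible. Protrusions induced by activated Rho act as aboral poles too, though only locally. That comparison cannot decide the matter, because those embryos have neither surgery nor manipulated Wnt signalling, and Rho is itself part of the polarity pathway.

You can plan without knowing the mechanism. Expect very roughly one graft in three to be affected, enough to make an irrelevant gene look active if you score all survivors.

1. Alongside both knockdowns, make control grafts that lack only the morpholino under test.

2. Before viewing polarity, take cortical actin z-stacks of uncompressed embryos and compare side views with ungrafted epithelium. Report protrusions, rosettes and elongated border cells for each treatment, and exclude protruding grafts. Together with the controls, this is your best bet.

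3. Record each graft's distance from the Wnt3 source. Strabismus knockdown causes no reversal close to it, so negative results there are uninformative.

4. Subtract each basal body's coordinates from its cell's apical centroid, and calculate atan2(Δy, Δx). The vector normally points aborally. Treat offsets shorter than 1 µm as unpolarised.

5. Compare circular means on the oral, lateral and aboral sides, using embryos as replicates. Around a rosette, polarity converges on the graft and runs continuously across its border. Strabismus knockdown interrupts that continuity and reverses only aboral neighbours. Check whether your candidate shares that pattern.

6. If flush controls also turn host cells, try injecting morpholino and tracer into a single blastomere of 16-cell embryos. This avoids surgery and is workable, although it has not been shown to be better.

Go ahead with the grafts, and assess your candidate from the flush ones far from the source.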